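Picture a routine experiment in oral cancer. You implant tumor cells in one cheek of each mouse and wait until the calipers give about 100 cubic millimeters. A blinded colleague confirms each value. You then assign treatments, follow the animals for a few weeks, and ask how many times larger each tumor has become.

But what was between those jaws? It may have been nearly all normal cheek, and your colleague measured the same cheek. That number cannot support enrolling, stratifying or dividing.

So scan first. Let software mirror the CT image and subtract the healthy side, then allocate and calculate growth from imaged volumes. If you cannot scan, randomize on a day chosen beforehand, compare later absolute sizes, and give up fold-change. That fallback rests on reasoning, and the wider evidence is slim, so measure some tumor-free cheeks blind and see what you get.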